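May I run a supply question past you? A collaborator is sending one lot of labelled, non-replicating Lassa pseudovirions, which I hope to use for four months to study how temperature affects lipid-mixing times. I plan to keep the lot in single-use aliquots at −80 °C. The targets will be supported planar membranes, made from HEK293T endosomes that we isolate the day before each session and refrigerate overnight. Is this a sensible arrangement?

Yes, it is. The freezing problem in this assay concerns endosomes: once stored at −80 °C, they form malformed membranes that dock particles but fail to fuse with them. Yours go from isolation to the refrigerator to the slide within a day. The only thing in your freezer is the particle stock, which stays able to fuse and does not have to form the planar membrane.

Use the ordinary routine.

1. Keep the particles in small, light-protected aliquots at −80 °C.
2. Thaw one for each session, hold it on ice and discard what remains.
3. Form the membranes, check that they are smooth, and let the particles dock.
4. Acidify, and record both the waiting times and the share of docked particles that mix lipids.
5. Include your reference temperature each day, and compare the other temperatures with it on membranes from the same isolation.

Using one lot throughout also removes differences between particle batches from your comparison. Go ahead and freeze the aliquots as planned.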